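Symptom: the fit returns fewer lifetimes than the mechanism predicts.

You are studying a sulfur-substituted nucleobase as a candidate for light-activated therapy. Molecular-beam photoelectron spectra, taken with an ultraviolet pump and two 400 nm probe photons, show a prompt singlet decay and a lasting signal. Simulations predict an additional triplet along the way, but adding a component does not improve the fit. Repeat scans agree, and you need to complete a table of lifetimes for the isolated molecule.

A photoelectron spectrum shows a state well only if the probe can reach the cation state that has the same hole. This is because ionization tends to take away the excited electron and leave the others where they are. An intermediate with a deep hole can therefore be well populated and almost silent. Entering it in your table as "too fast to resolve" could misdescribe a slow step.

1. List the dominant configuration of each state. Work out the triplets in their own right, and watch for one with no low-lying singlet of the same configuration. Seeing the singlets does not show that you can see it.

2. Pair each state with the cation left when its excited electron is removed. Calculate both energies at the excited state's geometry, then find eKE ≈ 6.2 eV − [E(paired cation) − E(excited state)]. This check matters most, and substituting the lowest ionization energy defeats it. An electron energy near or below zero marks a possible blind spot.

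3. If all values are comfortably positive, investigate fast decay or spectral overlap. Otherwise, arrange an extreme-ultraviolet probe and inspect the high binding energies. Smaller time steps will not restore the signal.

4. Ahead of that beam time, measure broadband transient absorption at the same pump wavelength, in an alkane if solubility permits. Set magic-angle polarization, remove the solvent response and correct for chirp. Sample the few-picosecond range closely with both instruments.

5. Model separate bands with sequential kinetics convolved with the instrument response. One band falling as another grows supports transfer. Verify the product against calculated excited-state absorptions.

6. Set the time constants side by side. Real accumulation excludes the idea that the intermediate empties too quickly to observe. Vibrational cooling can look similar, so repeat in a second solvent and look for gas-phase support.

Label solution lifetimes with their solvent, and keep them out of the isolated-molecule column. Describe the inaccessible cation state as an inferred cause until ionization calculations or the higher-energy probe confirm it.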